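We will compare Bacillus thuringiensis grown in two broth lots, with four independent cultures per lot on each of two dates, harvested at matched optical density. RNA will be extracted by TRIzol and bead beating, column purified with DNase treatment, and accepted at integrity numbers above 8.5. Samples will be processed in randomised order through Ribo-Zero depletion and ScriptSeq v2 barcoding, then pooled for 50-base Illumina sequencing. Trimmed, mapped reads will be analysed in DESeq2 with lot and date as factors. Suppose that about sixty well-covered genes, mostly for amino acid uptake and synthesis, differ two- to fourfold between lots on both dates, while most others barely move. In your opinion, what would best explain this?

A cell placed in complex broth spends each generation taking up peptides and amino acids and making whatever it cannot obtain. Regulators such as CodY and T-box leaders track that supply, and because most messages last only minutes, transcript levels follow closely. If one lot offers less of a few amino acids, or runs short of them sooner, the cell raises the relevant transporters and biosynthetic enzymes while leaving most genes alone. Matching optical density makes a general difference in growth phase unlikely.

Harvest is the cell's last chance to respond. Several minutes in a pellet can deprive it of oxygen and nutrients, so the RNA could partly record the wait. To create this result, however, the wait would have to differ consistently by lot across eight cultures each and two dates. It would also be expected to move anaerobic, energy and stress genes, whereas the observed change centres on amino acid supply. Once the cell is broken in TRIzol, regulation stops, and the high integrity numbers argue against substantial later decay.

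The transcript then passes through depletion, reverse transcription, amplification and sequencing, each of which favours some sequences over others. A given transcript has the same sequence whichever broth it came from, so these biases largely cancel in the ratio. Randomised processing and pooling keep the remaining variation from tracking lot. Distortion would need to reach two- to fourfold, repeatedly, in well-covered genes related by function, which is implausible. Normalisation is also secure, since DESeq2 relies on most genes being unchanged, as they are here.

The best explanation is a real physiological response to differences in available amino acids and peptides between the lots, probably arising from the protein digest or yeast extract. The fold changes should reasonably reflect the original RNA. The lot with higher biosynthetic expression is probably the poorer source, which supplementing it with the implicated amino acids would confirm.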